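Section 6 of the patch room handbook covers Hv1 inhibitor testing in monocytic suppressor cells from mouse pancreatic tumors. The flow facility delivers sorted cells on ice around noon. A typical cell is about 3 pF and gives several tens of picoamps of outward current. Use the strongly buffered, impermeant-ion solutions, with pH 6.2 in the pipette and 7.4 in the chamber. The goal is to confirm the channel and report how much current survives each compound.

1. Never reject these cells merely for poor reversal or little current at moderate voltages. Leak distorts their minute tails, so valid cells fail.
2. From −80 mV, deliver two-second ramps spanning −60 to +150 mV, 10–15 seconds apart. Brief exposure activates channels while probably sparing the cell.
3. Subtract from each sweep its own straight-line fit to the linear, subthreshold −60 to −30 mV region, because seal current can match the signal. Average two or three readings near +145 mV.
4. Perfuse pH 6.4, 6.2 and 5.7, then restore 7.4. A reversible fall in current with rising threshold is your main evidence of identity.
5. Continue only with steady leak, steady baseline and signal well beyond subtraction error. These rules are provisional, so calibrate them on pilot noise and drift.
6. Divide plateau current in compound by baseline, and compare with time-matched vehicle to allow for rundown.
7. End with 200 µM ClGBI, since it clears slowly. Expect to lose about three quarters of baseline current.
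8. Run steps and tails in transfected cells, since changes in gating or internal pH can pass for block.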